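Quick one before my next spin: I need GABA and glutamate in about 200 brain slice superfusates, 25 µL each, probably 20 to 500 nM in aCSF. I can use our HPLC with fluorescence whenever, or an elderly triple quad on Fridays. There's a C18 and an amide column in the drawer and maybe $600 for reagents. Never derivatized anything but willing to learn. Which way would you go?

I'd use the fluorescence HPLC and C18 with o-phthalaldehyde (OPA) derivatization. It tolerates aCSF salts, can reach 20 nM with clean blanks, and fits your budget.

Dissolve 27 mg OPA in 1 mL methanol, then add 5 µL 2-mercaptoethanol in the hood and 9 mL of 0.1 M borate, pH 9.3. Keep it dark, remake it weekly, and dilute one part with three of borate daily. Mix 15 µL sample with 5 µL of 500 nM homoserine as internal standard and 5 µL reagent, wait exactly two minutes, and inject 20 µL. The derivatives decay, so have the autosampler mix each just before injection, or use a timer.

Excite at 340 nm and read at 450 nm. For a 4.6 mm column, start at 1 mL/min with 50 mM sodium acetate near pH 6, running 20 to 60% methanol over 15 minutes, then wash and re-equilibrate. Glutamate comes early and GABA much later. Flatten the gradient around GABA if needed, since neighbouring peaks easily inflate it. Allow about a week of automated running.

You only get one shot per sample, so practise on pooled spare superfusate, with and without a spike, and on 10 to 1,000 nM standards in aCSF. Background amino acids will probably set your limit, so wear gloves, use fresh ultrapure water, and run blanks containing any drugs you applied. Store samples at −80 °C meanwhile.

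If timing proves awkward, naphthalene dicarboxaldehyde gives more stable derivatives, though it needs cyanide. If GABA won't resolve or is too faint, use benzoyl chloride derivatization with the C18 on the Friday triple quad. I'd leave the amide in the drawer, because salt suppression makes 20 nM a struggle.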